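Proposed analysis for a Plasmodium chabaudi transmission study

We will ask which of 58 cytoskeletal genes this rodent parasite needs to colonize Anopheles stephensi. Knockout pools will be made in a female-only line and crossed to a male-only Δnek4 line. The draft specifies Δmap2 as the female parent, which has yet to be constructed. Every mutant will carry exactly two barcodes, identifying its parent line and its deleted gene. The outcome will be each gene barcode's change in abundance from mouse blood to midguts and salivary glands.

The reads will come from genomes that each hold one parent barcode and one gene barcode, so the parent should contribute about 50% at every stage. In Plasmodium berghei pools crossed to Δnek4 in Anopheles coluzzii, the Δmap2 barcode meets that expectation in blood but falls below it and varies widely in oocysts and sporozoites. If our species behave similarly, blood checks would approve a parent whose mosquito samples are erratic. A pilot will therefore precede the screen.

1. We will cross one small pool and feed replicate cages.

2. We will sample blood under drug selection, then midguts and glands. The P. berghei schedule is 5–8 days after transfection for blood, and 12 and 21 days after feeding for the mosquito tissues. We will adjust it to our parasite's development.

3. For each sample, we will divide parent barcode reads by all barcode reads.

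4. We will count oocysts in a few midguts, since equal losses of both barcodes leave that share intact.

5. Plentiful oocysts and shares near 50% will allow the full study to begin. Scarce oocysts will prompt a better infection and repeat PCR, followed by a new clone or parent if needed.

6. Plentiful oocysts with low or unstable shares will prompt a change of parent and another pilot. We would try Δhap2 first, because it supports a working screen in P. berghei.

With either parent, unchanged genes will not be declared dispensable, as the male's intact copy can rescue them after fertilization.

A reviewer asks, "Do we actually know what makes the Δmap2 barcode fall?"

The cause is unsettled. Loss of map2 might harm sporozoite development, or that particular line might transmit poorly and leave too little DNA for reliable PCR. The first explanation could apply to a newly built line as well, so we will complete the pilot before producing the remaining pools.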